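How much signal survives when most of a receptor is gone? For US28, which signals without a ligand, my reading says to expect about half after a tenfold reduction, probably because a little receptor nearly saturates the downstream machinery. Generally, then, an important protein can be depleted with surprisingly little effect.

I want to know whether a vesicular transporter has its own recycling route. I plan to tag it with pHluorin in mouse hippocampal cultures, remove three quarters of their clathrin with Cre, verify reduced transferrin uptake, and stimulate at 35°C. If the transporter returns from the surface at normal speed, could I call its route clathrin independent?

That inference assumes the leftover protein is too scarce to work, which fails wherever output levels off at low supply. Clathrin corresponds to the receptor and retrieval to its signal, so I could invent a special pathway for an ordinary cargo.

Vesicle retrieval can be almost unaffected with a quarter of clathrin left, when transferrin uptake is mostly lost, and then fail near an eighth, even in warm cells. Transferrin cannot vouch for sufficient depletion. Since findings vary between labs, I'll check with daily samples from 70% loss to 90% or beyond. I'll plot transporter retrieval, a standard vesicle reporter and transferrin uptake against measured clathrin before proposing a separate route.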